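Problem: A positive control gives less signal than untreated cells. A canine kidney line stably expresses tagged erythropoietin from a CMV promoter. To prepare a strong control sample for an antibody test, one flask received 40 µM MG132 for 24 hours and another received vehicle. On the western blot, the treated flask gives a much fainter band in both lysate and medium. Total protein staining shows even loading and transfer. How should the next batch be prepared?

Measure the transgene's mRNA in both flasks by RT-qPCR, using DNase and controls without reverse transcriptase. A constitutive promoter does not protect the transcript from MG132. After long, high-dose treatment, lost synthesis can outweigh blocked degradation, leaving severalfold less protein in cells and medium, so adding more drug may make matters worse. Pilot 1–10 µM for 2–8 hours, and choose the mildest treatment that accumulates polyubiquitin while preserving mRNA and viability. Evidence for this reversal is narrow, and some systems show increased CMV expression, so check the direction in your cells.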